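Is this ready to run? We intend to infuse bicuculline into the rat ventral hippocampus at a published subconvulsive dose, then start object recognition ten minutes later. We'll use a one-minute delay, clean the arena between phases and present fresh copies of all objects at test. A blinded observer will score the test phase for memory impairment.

Scent marking is the familiar objection, and your fresh copies dispose of it. However, you're measuring only the end of a process while your drug acts throughout. Heightened neural excitability can interfere with taking information in, and another lab's assurance can't tell you whether that is happening. Rats that never examined the samples properly would enter your results as rats that forgot.

With picrotoxin, another GABA-A antagonist, a "subconvulsive" 150 ng per side at this site can bring seizure-related signs in most rats and reduced sampling. Removing stressors or using 100 ng needn't prevent either, so both are prime suspects in any deficit. Labs disagree, and I can only suspect the same of bicuculline.

Pilot it first. Watch for wet dog shakes, twitching and convulsions from infusion through testing, for at least half an hour, and lower the dose if you see them. Have your observer score sampling against saline too. Add counterbalanced muscimol to test regional dependence, because dorsal inactivation can disrupt recognition even at your delay.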